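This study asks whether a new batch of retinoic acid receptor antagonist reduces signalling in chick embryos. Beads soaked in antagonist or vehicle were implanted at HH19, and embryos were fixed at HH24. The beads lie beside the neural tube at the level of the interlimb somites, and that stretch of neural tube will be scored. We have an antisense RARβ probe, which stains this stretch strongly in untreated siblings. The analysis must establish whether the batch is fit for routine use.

The scored tissue is trunk neural tube flanked by somites, where RARβ is a useful readout of retinoic acid signalling. RARβ underreports in the late tailbud, and mapping that region would call for Crabp2 with local validation. Here, strong baseline staining lies in the very cells being assessed, so we will use RARβ as usual.

1. We will confirm each embryo's stage and bead position before staining. Embryos with lost beads or damaged neural tubes will be excluded, and exclusions will be recorded by treatment.
2. Antagonist, vehicle and untreated embryos will be hybridised with the same probe preparation and developed for the same time. We will stop the reaction before control staining saturates, since overdevelopment could conceal a reduction. A sense probe will indicate background.
3. We will cut transverse sections of equal thickness through the bead site and the neighbouring somite levels, then photograph them with fixed settings.
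4. A scorer unaware of treatment will classify neural tube staining near each bead as reduced, unchanged or increased. The reference will be the same axial level in untreated siblings. The opposite side will provide a secondary comparison only, because antagonist may diffuse across the midline.
5. Each embryo will contribute one score, however many sections it yields. We will compare the proportions showing reduction in the antagonist and vehicle groups using Fisher's exact test, and report the difference with a confidence interval.
6. We will accept the batch if reduction is clearly more frequent with antagonist and the tissue looks healthy. Bead delivery varies, so we will not require every embryo to respond. An inconclusive result will prompt a check of bead loading and a repeat.

The conclusion will concern signalling in the interlimb neural tube. Staining will be interpreted qualitatively and will not be converted into retinoic acid concentration.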